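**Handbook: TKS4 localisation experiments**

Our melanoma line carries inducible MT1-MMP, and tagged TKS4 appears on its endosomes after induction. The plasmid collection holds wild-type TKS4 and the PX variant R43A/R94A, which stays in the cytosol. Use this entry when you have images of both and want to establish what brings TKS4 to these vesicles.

1. **Make R43A and R94A separately.** The double mutant can overstate lipid dependence. In TKS5, R42A loses detectable lipid binding but largely retains MT1-MMP association and recruitment, while R93A does the reverse. The TKS4 equivalents follow the same localisation pattern.
2. **Assay lipid binding and MT1-MMP co-immunoprecipitation for each.** Include full-length protein and isolated PX domain. This step matters most, because a mutant tests the lipid contribution only if partner association survives.
3. **Measure intensity within segmented endosomes.** Yes-or-no scoring misses small reductions. Match TKS4 expression and induction, since extra MT1-MMP can drive recruitment.
4. **Film wild type through 15 minutes of 6 µM SAR405.** This depletes endosomal PI3P without altering the protein. Pools held by other lipids should remain.
5. **Compare intact and tailless MT1-MMP in knockout cells.** Endogenous protein can conceal the need for the cytosolic tail.
6. **Claim both inputs only when these tests agree.** The double mutant alone leaves the lipid contribution unresolved. State the induction level, because lipids may count for more when MT1-MMP is scarce.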